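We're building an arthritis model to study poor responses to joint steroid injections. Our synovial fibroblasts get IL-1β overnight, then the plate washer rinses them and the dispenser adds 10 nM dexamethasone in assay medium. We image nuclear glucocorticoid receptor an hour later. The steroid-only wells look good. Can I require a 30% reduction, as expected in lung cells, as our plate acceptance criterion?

That figure applies when IL-1β is present overnight and throughout the steroid hour. Your washer removes it, and either exposure alone may leave nuclear receptor essentially normal. Even slowly acquired inhibition can vanish within an hour.

Dispense IL-1β again with the dexamethasone. Pilot cytokine before, during, both and neither, with identical washes and with vehicle and cytokine-only controls. Express nuclear intensity as a percentage of steroid alone. The lung estimate rests on one line, so set your criterion from independent repeats of your own continuous arm.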